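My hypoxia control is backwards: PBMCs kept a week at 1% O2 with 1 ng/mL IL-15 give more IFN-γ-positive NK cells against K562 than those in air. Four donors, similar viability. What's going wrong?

Possibly nothing. In PBMCs on low-dose IL-15, IFN-γ can be suppressed at day 3 and reversed by day 7. My best bet is that your air cells fell, so check that before concluding that the hypoxic cells rose.

1. The air cells have probably divided. NK cells proliferate in air and make less cytokine with successive divisions, while hypoxic cells barely divide and keep their output. A division dye will test this.

2. The air cultures may also be using up their IL-15 and losing responsiveness while staying viable. Replace half the medium with fresh IL-15 every two to three days, pre-equilibrating it for the hypoxic arm.

3. The hypoxic cells may have adapted. Oxygen and IL-15 both reshape NK metabolism, so better IFN-γ at day 7 could be real, especially if the challenge happens in air.

4. You may be comparing different populations. Similar overall viability can hide NK losses or a shift between CD56-bright and CD56-dim cells. Check subsets and absolute NK counts, and match NK:target ratios.

Start with your existing files, checking those subsets and whether unstimulated IFN-γ is also higher at 1%, which would suggest general activation. Look at CD107a too, if you stained it. I'd expect it to be about equal by day 7.

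Then label two or three donors' cells with CellTrace Violet before seeding, with a baseline assay and harvests on days 3 and 7, including fed and unfed wells for day 7. Challenge each hypoxic sample both at 1% and in air. If the IFN-γ gap shrinks among cells with equal division counts, that points to proliferation. If feeding restores the air response, you have starvation. If the reversal survives both checks with comparable subsets, consider adaptation. If the advantage appears only with a challenge in air, suspect reoxygenation.

For a suppression control, I'd use whole PBMCs on day 3 with the challenge at 1%. If that also fails, verify the oxygen with an independent probe. If you need day 7, measure K562 killing, which can stay impaired even when IFN-γ and CD107a hold up.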